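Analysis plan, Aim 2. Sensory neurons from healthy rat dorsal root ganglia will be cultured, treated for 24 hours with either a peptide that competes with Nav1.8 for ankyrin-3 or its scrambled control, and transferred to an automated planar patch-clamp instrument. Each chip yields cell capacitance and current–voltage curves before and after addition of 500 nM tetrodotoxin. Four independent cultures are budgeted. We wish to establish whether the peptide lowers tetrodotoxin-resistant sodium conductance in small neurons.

Make the primary comparison in cells given 250 µM 8-Br-cAMP for 30 minutes at 37°C, after peptide pretreatment and immediately before chip loading. Ankyrin appears to retain the extra channels that cAMP signaling sends to the surface. Resting cells can therefore show no peptide effect, however many wells are recorded.

Both treatments will share each chip, with short, matched delays because sensitization may fade. Smaller unstimulated groups will run alongside. A valid assay requires stimulation to raise conductance in scrambled controls, checked most clearly in total sodium conductance before tetrodotoxin. The supporting evidence is limited, so a pilot will verify this on our instrument and establish a nontoxic dose.

The endpoint is Gmax = Imax/(Vtest − Vrev), using peak current density, its test voltage and the sodium reversal potential. Each stimulated group needs about 16 × (SD/difference)² cells.

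We will declare activity if the culture-adjusted confidence interval shows a reduction against stimulated scramble. We will declare failure only if a valid assay excludes a 20% reduction, our chosen minimum. Other outcomes require repetition.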